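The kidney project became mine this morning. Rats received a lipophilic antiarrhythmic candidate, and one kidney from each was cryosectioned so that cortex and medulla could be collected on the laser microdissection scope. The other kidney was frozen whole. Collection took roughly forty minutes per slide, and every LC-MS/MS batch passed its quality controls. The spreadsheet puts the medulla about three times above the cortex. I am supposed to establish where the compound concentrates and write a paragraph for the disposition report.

A microdissection reading reflects only the drug that survives handling and comes out in the extract, and that share can differ severalfold between tissues. My cortex could therefore hold more drug than my medulla. Passing controls do not settle it, since standards spiked at extraction missed those forty minutes on the slide.

The spare kidneys give me a reference. I will separate cortex from medulla by hand, keep them cold, and measure homogenates of each. Within each rat I will calculate microdissected concentration / homogenate concentration, then take the geometric mean and its confidence interval for each region. Calling that f, I divide each region's readings by its own f and propagate both uncertainties into the comparison. Should the factors match, the original ratio stands.

I cannot guess these factors, because little is known about how they carry across compounds. I will test stability in each matrix and plot both sample types before and after scaling to look for leftover disagreement. My paragraph will identify the scaled values, and any talk of medullary trapping can wait until then.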